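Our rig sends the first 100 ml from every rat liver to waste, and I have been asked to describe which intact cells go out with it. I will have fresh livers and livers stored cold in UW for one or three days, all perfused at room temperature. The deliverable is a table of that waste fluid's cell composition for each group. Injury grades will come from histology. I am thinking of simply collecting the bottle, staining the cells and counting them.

The hepatocyte share of a first flush describes the whole cells that leave in that flush, and it need not follow the damage in the organ. After three days of storage it is around eightfold smaller than after one. That causes trouble when someone uses it to rank injury, and for that job I would want perfusate accumulated over a full recirculation.

But my question is about the waste fluid itself, and histology is supplying the grades. Whether hepatocytes have lysed, are still attached, wash out slowly or are outnumbered by other cells, a low share would be a true description of the intact cells in the bottle. Sampling the circuit hours later would describe a different fluid from the one I was asked about.

So the simple plan stands. I'll collect the entire bottle, mix it gently and stain a measured aliquot for nuclei, ASGR1, and leukocyte and endothelial markers. Then I'll tabulate the number and percentage of each cell type by storage group, under the heading of first-flush composition.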